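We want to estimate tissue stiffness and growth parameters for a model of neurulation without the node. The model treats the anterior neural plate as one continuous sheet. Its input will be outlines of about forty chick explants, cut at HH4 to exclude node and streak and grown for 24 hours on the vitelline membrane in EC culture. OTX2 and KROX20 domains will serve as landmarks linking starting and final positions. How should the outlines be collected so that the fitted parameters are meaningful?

The model assumes one sheet, whereas the dissection leaves two flanks with a slot between them. The procedure follows from tracing what that mismatch does to an outline.

Each final shape reflects both the tissue's own development and the boundaries it started with. With an open slot and loose confinement, the flanks develop separately, and in some explants they collide and fold back into the vacant midline. OTX2 then lies behind KROX20. A model without a slot can match such shapes only by distorting its growth or stiffness values. Collecting more outlines will not remove that bias.

It follows that continuity must be restored at the start. Use an eyelash knife to move the flanks together until they touch. Next, surround the explant with closely placed spots, burned into the membrane near its edge with a 250°C soldering iron. Spreading is only a candidate contributor to the folding, but closure combined with tight confinement does produce a healed midline and normal order across a day at HH4.

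The fit also needs a known starting state. Verify contact after burning, photograph the outline, barrier and head-to-tail axis, and then incubate for 24 hours. Since the barrier is itself a mechanical constraint, represent it in the model and grow intact embryos under the same confinement to gauge its influence.

Next, the tissue must really be free of node derivatives. Co-stain for CHORDIN and fit the positives, about a fifth, separately.

Finally, both landmarks must be visible. KROX20 is missing in about a third, so forty usable outlines will take something like eighty dissections. If landmarks are inverted in a closed specimen, film additional cultures for reopening before adding any polarity change to the model.

Estimate the parameters from healed, CHORDIN-negative explants carrying both landmarks, and collect all of them closed and tightly confined.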